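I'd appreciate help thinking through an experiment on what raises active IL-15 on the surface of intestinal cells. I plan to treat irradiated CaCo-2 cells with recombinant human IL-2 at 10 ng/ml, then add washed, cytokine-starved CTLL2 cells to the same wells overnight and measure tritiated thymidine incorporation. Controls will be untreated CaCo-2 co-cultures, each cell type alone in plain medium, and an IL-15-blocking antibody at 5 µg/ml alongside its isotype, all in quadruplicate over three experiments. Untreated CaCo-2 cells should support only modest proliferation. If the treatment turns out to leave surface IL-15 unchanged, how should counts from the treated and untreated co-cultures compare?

The thing to follow here is the IL-2 after it has treated the CaCo-2 cells. You wash the CTLL2 cells, but you add them to the same wells with no stated removal of the treatment medium. CTLL2 cells carry the high-affinity IL-2 receptor and proliferate in response to human IL-2 as well as IL-15, so your treatment can stimulate the reporter directly.

Would enough remain to matter? Their half-maximal response is typically at roughly 0.1 to 0.5 ng/ml, so 10 ng/ml is around saturation. Even if 90% were lost through dilution, decay or uptake, the remainder would drive strong proliferation, and CaCo-2 cells are unlikely to clear it that thoroughly. Your single-cell-type controls would miss this because they are in plain medium. The IL-15 antibody would offer a clue by failing to block the increase, but saturating IL-2 would also mask any real IL-15 contribution, so that failure would tell you little about surface IL-15.

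Even with surface IL-15 unchanged, then, expect the treated co-cultures to give much higher counts than the untreated ones, probably several-fold or more and near the CTLL2 maximum. Anti-IL-15 should leave those counts close to the isotype values, although it may reduce the modest signal in untreated wells.

To make the comparison informative, wash treated and untreated monolayers thoroughly with neutral medium before adding the reporters, and include an antibody that neutralises human IL-2 during co-culture. Confirm that it abolishes the response of CTLL2 cells alone to IL-2 while sparing their response to IL-15. Test the final wash on CTLL2 cells, and carry cell-free IL-2 wells through the same procedure to check for carryover. Surface IL-15 staining by flow cytometry would give you an independent readout. Once residual IL-2 is eliminated, unchanged surface IL-15 should give similar counts, and a true rise should give an increase that anti-IL-15 blocks.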